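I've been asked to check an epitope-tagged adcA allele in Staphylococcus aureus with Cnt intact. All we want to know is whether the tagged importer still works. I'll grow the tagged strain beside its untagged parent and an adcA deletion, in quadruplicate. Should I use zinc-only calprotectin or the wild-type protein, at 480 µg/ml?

A binder with one site knocked out leaves behind things it would normally remove, and these can shift a cell's needs. With zinc-only calprotectin, the leftover manganese and iron probably hamper the metallophore route, making AdcA look more important than it is against native protein.

That misleads only if I read the defect as AdcA's contribution against native calprotectin. My question is whether a tag breaks the importer. All three strains face the same metals, and however much those increase the demand for AdcA, they can't make a dead importer meet it. Wild-type protein, meanwhile, may leave even the deletion growing like its parent, telling me nothing.

I'll use the zinc-only variant as it stands. Provided the deletion falls behind, growth like the parent's means the tagged importer works, and growth like the deletion's means it doesn't.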